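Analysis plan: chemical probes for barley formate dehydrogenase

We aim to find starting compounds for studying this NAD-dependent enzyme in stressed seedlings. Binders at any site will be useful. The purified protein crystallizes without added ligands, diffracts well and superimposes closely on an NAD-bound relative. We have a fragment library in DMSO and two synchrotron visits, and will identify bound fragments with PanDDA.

We will screen crystals grown with saturating NAD, starting at 5 mM. Despite good diffraction and a matching fold, our apo crystals may have mobile cofactor-binding loops. PanDDA detects departures from average density, so loops that vary between crystals could bury real binders under false events. Although any site is welcome, we do not need the NAD pocket, whose ligands would probably be unselective. Because evidence for this choice is limited, we will first analyze about 40 solvent-only crystals and some fragment soaks, checking for events that recur on the same loops.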